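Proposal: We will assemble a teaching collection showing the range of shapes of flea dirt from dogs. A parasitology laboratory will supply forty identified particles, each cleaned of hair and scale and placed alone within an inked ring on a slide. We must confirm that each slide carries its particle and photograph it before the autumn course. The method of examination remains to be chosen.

Review: Confirming a single tiny particle by eye sounds like a task prone to misses. In routine dog brushings, microscopy finds such traces less often than wet paper does, probably because a fragment hides among debris while dissolved blood makes a conspicuous halo.

That explanation requires a search through competing material, and you have none. Each particle is isolated, and the ring tells you where to look, so ordinary microscopy will do the job.

Add a drop of liquid paraffin, lower a coverslip gently and centre the ring at ×40. Use moderate light with the condenser lowered, confirm the dark red comma or round particle, and photograph it. There is no reason to set aside any material for a paper test.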